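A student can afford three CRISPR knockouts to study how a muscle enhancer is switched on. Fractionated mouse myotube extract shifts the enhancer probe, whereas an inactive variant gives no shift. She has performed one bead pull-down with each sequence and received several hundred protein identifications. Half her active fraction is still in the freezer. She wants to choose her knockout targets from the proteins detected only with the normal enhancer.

**1. Should she order guide RNAs from this list?**

She should wait. Nonspecific binders can fill the list, while the true factor may have been excluded because a little stuck to the variant beads. All three knockouts could target bystanders.

**2. How should she use the remaining fraction?**

She should halve it and bind twice, with matched beads, gel-shift salt and poly(dI-dC). One half meets variant beads, and its supernatant goes onto fresh normal beads. The control meets normal beads, and its supernatant goes onto fresh variant beads. Each cold incubation lasts around an hour. This strips sticky proteins from both samples and withdraws the factor from the control. She then washes the second beads equally and submits matching salt eluates.

**3. What would justify committing to a knockout?**

The procedure has a short track record, so gel shifts must show that activity survives the first variant beads and elutes only from the normal beads in round two. She should shortlist enriched proteins by spectra and distinct peptides, then choose those that recreate the shift, alone or combined, and whose antibodies supershift the native complex.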